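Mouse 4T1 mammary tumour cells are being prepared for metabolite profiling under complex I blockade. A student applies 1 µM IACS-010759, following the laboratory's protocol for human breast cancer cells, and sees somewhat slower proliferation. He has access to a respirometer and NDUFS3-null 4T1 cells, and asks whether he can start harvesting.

**Does slower proliferation establish blockade?**

No. Partial inhibition also slows growth, and mouse cells may need severalfold more drug. That estimate rests on few lines, so he must check 4T1.

**How should he choose the concentration?**

He should titrate past 5 µM and pick the lowest concentration at which FCCP-uncoupled respiration falls to the rotenone/antimycin A background.

**Would needing much more drug imply poor specificity?**

No. He should grow the null cells with drug or vehicle for 72 hours, supplying pyruvate and uridine. Inhibition there reveals off-target action, whatever the concentration.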